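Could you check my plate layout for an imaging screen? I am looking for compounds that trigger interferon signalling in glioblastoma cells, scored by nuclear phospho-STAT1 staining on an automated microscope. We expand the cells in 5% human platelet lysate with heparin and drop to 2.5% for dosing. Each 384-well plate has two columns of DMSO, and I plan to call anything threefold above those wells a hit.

First, move some cells into 10% fetal bovine serum (FBS) without heparin for two or three passages, longer if needed. Platelet lysate can activate interferon signalling even at 2.5%, brightening your DMSO wells and hiding hits. Image untreated cells in lysate, FBS, and FBS plus heparin at identical density, timing and exposure. Compare raw intensities, and check IFN-β and MxA mRNA against the FBS wells. Screen in FBS once its baseline stays low and added interferon clearly raises staining. The evidence covers only one line, so keep lysate if baselines are equally low and responses match.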